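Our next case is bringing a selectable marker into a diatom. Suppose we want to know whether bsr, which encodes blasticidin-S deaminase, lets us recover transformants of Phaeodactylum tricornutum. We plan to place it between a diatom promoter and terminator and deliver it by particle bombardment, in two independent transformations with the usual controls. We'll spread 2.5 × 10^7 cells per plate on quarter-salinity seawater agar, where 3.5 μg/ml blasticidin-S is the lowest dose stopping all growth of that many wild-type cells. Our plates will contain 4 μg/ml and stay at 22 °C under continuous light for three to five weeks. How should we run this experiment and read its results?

Blasticidin-S deaminase converts the drug to an inactive product, so cells expressing bsr should grow where wild type cannot. The main concern is that 4 µg/ml is only slightly above the 3.5 µg/ml threshold, and a modest loss of activity over several weeks might admit escapes. However, that threshold was measured at the same cell density and salinity, so it already reflects the main influences on potency. Occasional late escapes are plausible, but enough to obscure transformation are unlikely, and control plates kept equally long would reveal them.

A second concern is that resistant colonies may detoxify the surrounding agar and shelter neighbors. This is local and requires a true transformant, and restreaking removes such passengers.

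The experiment can run as planned. After bombardment, allow about a day of recovery without drug, then spread 2.5 × 10^7 cells per fresh selective plate. Include cells bombarded without bsr on the same agar batch, plus drug-free plates for viability. Restreak colonies on 4 µg/ml and confirm bsr by PCR. The expected result is brown colonies within three to five weeks in both transformations, with essentially none on the negative controls. Sustained growth and a bsr band in most would establish it as a usable marker.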